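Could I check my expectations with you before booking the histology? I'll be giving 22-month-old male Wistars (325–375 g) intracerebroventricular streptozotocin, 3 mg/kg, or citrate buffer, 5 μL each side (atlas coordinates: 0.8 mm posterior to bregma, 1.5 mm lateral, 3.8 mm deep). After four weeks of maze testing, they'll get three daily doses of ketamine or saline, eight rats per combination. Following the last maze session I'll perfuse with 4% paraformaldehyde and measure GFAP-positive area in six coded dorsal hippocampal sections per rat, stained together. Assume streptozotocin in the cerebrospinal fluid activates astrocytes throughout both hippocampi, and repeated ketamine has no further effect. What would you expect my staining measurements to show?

The streptozotocin first has to reach the cerebrospinal fluid, and coordinates from young adults can miss in old, large rats. Your animals, however, are close in weight to the roughly 300 g male Wistars on which the standard atlas is based. A miss would need an error of roughly half a millimetre or more, and ventricular enlargement with age tends to make the target easier to hit. An occasional misplaced injection is possible, but systematic failure on both sides is unlikely. You can check the tracks when sectioning.

From the astrocytes' side, exposure is brief because streptozotocin breaks down quickly, and more than four weeks pass before fixation. Could they have settled by then? The metabolic injury and inflammation outlast the compound, and enlarged, GFAP-rich processes commonly persist for weeks to months. Maze handling is shared across groups, and the minutes between the last session and perfusion are too short to remodel that cytoskeleton substantially.

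Those astrocytes are also 22 months old, so your controls will already have appreciable GFAP staining. To hide the effect, ageing would have to leave almost no room for further hypertrophy. Normal ageing generally does leave room, and GFAP occupies only part of the tissue area, so the raised baseline is more likely to narrow the contrast than erase it.

On your assumptions, I would expect greater GFAP-positive area in both streptozotocin groups than in both citrate groups, across both dorsal hippocampi. Ketamine and saline animals should look about the same within each pair, giving a streptozotocin effect with no ketamine effect or interaction. Use one threshold across the batch, average the six sections to one value per rat, and read the increase as astrocyte reactivity, since area alone does not count cells. I would go ahead and book the histology.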